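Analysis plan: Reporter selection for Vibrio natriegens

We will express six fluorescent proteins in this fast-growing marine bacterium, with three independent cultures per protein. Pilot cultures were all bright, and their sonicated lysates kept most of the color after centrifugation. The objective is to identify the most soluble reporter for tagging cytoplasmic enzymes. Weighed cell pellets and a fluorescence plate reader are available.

Primary outcome: We will rank reporters by detergent extraction efficiency without sonication. The pilot cannot establish solubility, because sonication can shift fluorescent aggregates into the supernatant.

Procedure: Pellets will share growth temperature, maturation time and freezing history. Each will be rocked in B-PER (4 mL/g) for 15 minutes at room temperature, sampled for total fluorescence, and centrifuged above 20,000 × g for 10 minutes. The sediment will be resuspended in B-PER to the supernatant volume.

Calculation: Efficiency equals supernatant fluorescence divided by supernatant plus pellet fluorescence, using linear readings corrected against empty vector. That sum should approximate the total. Differences below between-culture variation will be ties.

Validation: Support is informal, comes from E. coli, and is inconsistent across laboratories. We will therefore first lyse split cultures both ways, including mEGFP and a known aggregator. If mEGFP extracts poorly, we will improve lysis throughout. Once it extracts fully by both routes, candidates released only by sonication will be flagged as probable aggregators.

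Confirmation: SDS-PAGE will detect dark protein, and finalists will undergo size-exclusion chromatography and test fusions.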